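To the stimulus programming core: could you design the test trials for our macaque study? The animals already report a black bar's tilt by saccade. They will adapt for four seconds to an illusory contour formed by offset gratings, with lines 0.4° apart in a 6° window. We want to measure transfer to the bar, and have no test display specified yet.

Your adaptor brings a whole pattern with it besides the feature of interest. In people, an aftereffect can weaken when such incidental content changes at test, possibly because adaptation is specific to its surroundings.

Here that content is the gratings. We suspect that dropping them would understate transfer in macaques too, falsely suggesting separate coding of the two contours, but the species difference calls for a check.

We propose drawing the bar over continuous lines that resemble the inducers. We'll copy their orientation, width, luminance, 0.4° spacing and window, remove the offsets, and set them midway between the adapting lines. Uniform gray and short orthogonal lines, at equal mean luminance, will be the comparisons. Train the animals on all three, collect an unadapted baseline for each, and counterbalance adaptation blocks. If macaques share the dependence, the matched lines should give the largest shift.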